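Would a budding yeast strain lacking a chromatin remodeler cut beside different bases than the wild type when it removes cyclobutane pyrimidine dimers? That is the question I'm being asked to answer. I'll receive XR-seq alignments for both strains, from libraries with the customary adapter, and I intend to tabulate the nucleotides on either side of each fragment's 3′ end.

I mustn't tabulate straight away. Yeast dimer libraries, like human ones but less strongly, show an excess of the adapter's first three bases just beyond read ends. Mispriming plus trimming is the likely culprit, and I could mistake the result for cutting specificity.

I'll pull three downstream reference bases per read, respecting strand, and delete reads of any size whose flank matches the 3′ adapter's opening triplet. My background gets that treatment too. Adapter-like leftovers will remain suspect, as filtering is imperfect. I'll compare the strains after this exclusion.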